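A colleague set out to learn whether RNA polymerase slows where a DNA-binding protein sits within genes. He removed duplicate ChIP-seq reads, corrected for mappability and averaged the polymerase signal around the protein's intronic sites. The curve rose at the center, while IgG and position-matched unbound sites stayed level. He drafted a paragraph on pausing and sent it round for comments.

The draft needs input profiles, because starting chromatin can produce a two- to threefold rise that passes all these checks. Count matched input and ChIP at bound and unbound sites, then compare ChIP reads per input read using Fisher's exact test in each bin. Similar ratios mean no detectable enrichment. Even a higher ratio at bound sites can be artifactual, particularly at active promoters and heavily transcribed genes. Exclude a dip in input, and claim pausing only if an independent nascent transcription assay peaks there on the sense strand.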